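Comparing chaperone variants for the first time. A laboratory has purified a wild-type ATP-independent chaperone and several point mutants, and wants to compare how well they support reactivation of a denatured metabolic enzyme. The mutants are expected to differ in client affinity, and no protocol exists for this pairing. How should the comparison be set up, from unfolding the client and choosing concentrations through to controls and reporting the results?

I would measure reactivation time courses across a range of concentrations for each variant. A single concentration can misrank them, because tighter binding both suppresses aggregation and slows release.

Establish the conditions with wild type first. Unfold 10 to 20 µM client in 6 M guanidinium chloride for an hour or two, with 5 mM DTT if it has no native disulfides. Dilute it 100-fold, mixing rapidly, into buffer already containing chaperone, such as 50 mM HEPES at pH 7.5 with 100 mM KCl and any cofactors, at 25 °C. Adjust client concentration and temperature until spontaneous recovery is about 10 to 30%. Use fresh 8 M urea if residual guanidinium inhibits, or heat if thermal stress is the biological question.

Then test each variant at 0, 0.5, 1, 2, 5, 10 and 20 chaperones per client subunit, extending higher for weak binders. Take about eight samples between one minute and four hours, plus one overnight, and use initial rates to measure the enzyme already active.

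If the enzyme is oligomeric, chaperone carried into the assay may delay assembly of folded subunits, so initial rates could understate final yield for tight binders. Check by recording a late sample for 30 to 60 minutes, with ample substrate, at each variant's highest concentration. If traces curve upward, calculate final yields from each trace's steepest linear segment and report the lag separately. The lag must be much shorter than refolding itself, or that slope may include new folding in the cuvette.

Use low-binding tubes to reduce losses at these concentrations, and include these controls:

- Native enzyme with matched residual denaturant and incubation time defines 100%.
- Native enzyme with each variant reveals effects on the assay itself.
- Each chaperone alone reveals contaminating activity, a real risk with metabolic enzymes from the expression host.
- BSA at the same mass concentration measures nonspecific protection.
- Size exclusion and a thermal melt show whether the mutations have disrupted the chaperone.

If the client stays soluble but inactive, the chaperone may be holding it. Try dilution to promote release, or add a downstream system such as DnaK, DnaJ and GrpE with ATP, which small heat shock proteins generally need.

Run at least three independent experiments, with wild type in each and ideally two protein preparations. Plot final yield and half-time separately against chaperone concentration, showing individual replicates and stating whether concentrations refer to monomers. Measure binding independently before attributing differences to affinity.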